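Anyone comparing macrophages would assume that equally fluorescent wells mean equal responses. But I've been reading that inflammatory stimulation ruptures normal cells, while those lacking the pore protein gasdermin D persist. Ruptured cells stop contributing signal, masking their stronger oxidant response unless glycine holds them together.

More generally, genotype can decide which cells get measured, even under identical handling.

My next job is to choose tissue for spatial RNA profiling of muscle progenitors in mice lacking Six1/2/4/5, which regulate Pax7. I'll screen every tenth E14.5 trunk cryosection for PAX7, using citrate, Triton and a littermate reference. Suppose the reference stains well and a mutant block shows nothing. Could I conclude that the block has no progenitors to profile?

Here it's the mutant cells that would drop out of the readout. The resemblance is only logical, since the macrophages really disintegrate, whereas my cells would be intact and probably just low in PAX7. I'd be discarding scarce blocks that contain the cells I want, and what I need is better detection rather than protection.

A good littermate stain can't validate a mutant zero. In this knockout, PAX7 cells emerge only after acetone, at −20°C for 10 minutes, with a 10-minute air-dry before serum blocking. Support for that is slim, so I'll confirm it on spare mutant sections with myosin-positive back muscle, with and without citrate, alongside no-primary controls. Once I can see specific nuclei there, I'll screen all the tissue that way before rejecting any.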